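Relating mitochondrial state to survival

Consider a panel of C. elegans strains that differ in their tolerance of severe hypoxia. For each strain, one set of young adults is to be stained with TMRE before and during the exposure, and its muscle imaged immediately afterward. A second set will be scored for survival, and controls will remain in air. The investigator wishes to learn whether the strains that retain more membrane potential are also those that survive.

A correlation with survival is only as interpretable as the fluorescence behind it. Severely hypoxic worms, including wild type, develop TMRE-positive puncta, which in muscle nearly always coincide with mitochondrial protein aggregates. Several resistant mutants develop few or none. A plot of total intensity against survival may thus partly describe puncta abundance. Automatic removal is also unsafe, since it is unknown whether their staining reflects potential.

The analysis begins with blinded counts of puncta in each strain, under both oxygen conditions. These counts are reported as a separate variable. Where puncta are uniformly rare, ordinary intensities suffice. Otherwise, intensity is measured with and without them under common detection settings, and the relationship with survival is fitted twice. A relationship that holds in both fits is reported with both.

If the fits lead to different conclusions, hypoxic animals are treated with an uncoupler such as FCCP, and the collapse of ordinary mitochondrial staining is verified. Persistence of the puncta supports trying exclusion. Their disappearance means they may be real signal, in which case both fits are presented and the link between potential and survival is left unresolved.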